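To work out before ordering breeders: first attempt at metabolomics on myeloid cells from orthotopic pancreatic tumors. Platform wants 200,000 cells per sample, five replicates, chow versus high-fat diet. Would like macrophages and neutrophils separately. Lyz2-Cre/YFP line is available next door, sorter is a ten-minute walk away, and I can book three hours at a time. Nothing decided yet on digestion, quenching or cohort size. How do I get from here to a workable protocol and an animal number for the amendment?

Start with a six-mouse pilot, three per diet, because neutrophil yield will set your animal number. I'd skip the breeders and buy wild-type mice matching your tumor line, since Lyz2-YFP labels both populations and you'll need antibodies anyway. It can also miss many myeloid cells in some tumors, especially neutrophils. That may not hold in the pancreas, so if you do sort on YFP, measure the labeled fractions in pilot tumors before setting numbers.

Digest for 20 to 30 minutes at 37°C in 1 mg/mL collagenase IV with 0.1 mg/mL DNase I, then keep everything cold. Sort live CD45+CD11b+ cells into Ly6G+ and Ly6G-negative F4/80+ fractions with a 100 µm nozzle. Pellet immediately, remove the liquid, add dry-ice-cold 80% methanol beside the sorter, and store at minus 80°C. Agree on the solvent with the platform and include sheath fluid blanks.

Sorting perturbs metabolites, so compare magnetic isolation in the pilot and use it if purity is adequate. Have the platform test 50,000 and 100,000 cells too, which might spare you pooling. Budget four tumors per booking, balancing diets and keeping harvest time constant.

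For the amendment, provisionally assume 100,000 recovered neutrophils per tumor, so two mice make one replicate and supply both cell types. Five replicates on two diets need 20 mice. Four spares and the pilot bring that to 30, or request 54 to cover pools of four. Allow 8 to 12 weeks on diet before implantation.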